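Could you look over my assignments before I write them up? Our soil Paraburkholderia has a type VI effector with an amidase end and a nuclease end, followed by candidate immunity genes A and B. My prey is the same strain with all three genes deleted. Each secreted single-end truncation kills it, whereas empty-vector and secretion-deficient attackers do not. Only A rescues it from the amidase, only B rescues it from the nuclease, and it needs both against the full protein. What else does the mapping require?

You can write it up. A second prey species, with an attacker stripped of other effectors, becomes necessary when kin survive a domain despite lacking immunity, since that can conceal both the domain and its partner. Both of your truncations kill kin, so neither pair is concealed. Assign A to the amidase and B to the nuclease. Plot replicate log survivor counts with your controls, and present the need for both genes against the full protein as confirmation. Your self-competition has answered the question.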